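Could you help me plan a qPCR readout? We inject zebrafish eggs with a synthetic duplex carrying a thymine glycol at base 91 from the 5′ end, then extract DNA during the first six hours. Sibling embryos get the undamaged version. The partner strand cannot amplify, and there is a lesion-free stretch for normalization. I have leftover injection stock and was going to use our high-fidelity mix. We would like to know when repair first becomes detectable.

Swap that mix for plain, non-proofreading Taq, and order a primer whose last two bases sit opposite 91 and 90, with an A facing the glycol. You might expect this to carry the enzyme over the damage, but it actually costs unrepaired DNA some five to six cycles. With proofreading, you would keep only about one. Ordinary flanking primers also fall short, because lesion bypass gives a background of several percent that could hide the onset.

Before using embryo samples, compare primers ending opposite 92, 91, 90 and 89 on your two stocks. The evidence across sequences is thin, so choose whichever discriminates best while amplifying undamaged DNA efficiently. Titrate from 1 attomole to 1 femtomole, and step from 64 to 60 °C over ten cycles before thirty more at 60 °C.

Take test minus reference Ct for each extract, then subtract the sibling control's value to get ΔΔCt. With efficient doubling, f = 2^(−ΔΔCt). Your damaged injection stock supplies background b, and repair is (f − b)/(1 − b). Use known mixtures to decide how little repair you can call detectable.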